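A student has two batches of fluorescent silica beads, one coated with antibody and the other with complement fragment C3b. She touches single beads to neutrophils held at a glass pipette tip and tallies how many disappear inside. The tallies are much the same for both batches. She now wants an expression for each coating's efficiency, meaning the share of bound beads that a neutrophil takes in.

Her tallies estimate engulfment after pipette delivery, which can hide C3b's poorer internalization in suspension. She therefore needs freely mixed samples with matched, subsaturating coatings.

Mixing leaves internal fluorescence I and surface fluorescence S. Chill and split the sample, then quench external beads in one half. If ingestion preserves brightness, the background-subtracted means over all cells are U = I + S without quencher and Q = I + rS with it, where r is the quenched-to-unquenched ratio of free beads. Substituting S = U − I gives

I/U = (Q/U − r)/(1 − r).

She should rank coatings by this fraction and keep the pipette for mechanics.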